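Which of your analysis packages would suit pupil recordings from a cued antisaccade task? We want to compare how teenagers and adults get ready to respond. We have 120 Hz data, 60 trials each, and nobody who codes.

With nobody who codes, choose a graphical tool that handles blinks, baselines and event-locked averages. I can't tell which product range you mean, but my pick would be CHAP, a free pupillometry program with a graphical interface, followed by JASP for statistics. CHAP is MATLAB based, so check your licence and try importing one file first. Your tracker's own software, such as EyeLink Data Viewer or Tobii Pro Lab, is the better choice for scoring saccades, though it may offer less pupil cleaning.

Your 120 Hz is ample for pupil size and adequate for saccade direction and latency. Interpolate blinks, low-pass filter at about 4 Hz, and subtract a 200 ms baseline before the cue. Measure preparation as mean size over the last 200 to 300 ms before the target and as rate of dilation, which can reveal late preparation before size differs. Fit the rate with Excel's SLOPE function, starting where the trace averaged over everyone begins its final rise, perhaps 700 ms before the target with a fixed two-second delay. Stop at target onset because eye movements distort measured pupil size. This works best with at least a second between cue and target.

Use correct trials with steady fixation, aiming for 20 or more per condition. If your 60 include prosaccades, test the interaction between age group and trial type with a mixed ANOVA.

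Teenagers tend to have larger pupils and make more errors, so report baseline size and retained trials by group, and check that any age difference survives adjusting for baseline.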